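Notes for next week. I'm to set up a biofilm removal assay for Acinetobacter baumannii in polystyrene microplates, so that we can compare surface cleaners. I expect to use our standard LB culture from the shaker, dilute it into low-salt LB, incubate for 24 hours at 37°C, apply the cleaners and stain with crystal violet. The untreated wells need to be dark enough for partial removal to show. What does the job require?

I should compare still and shaken starters in these plates before I test any cleaner. On glass, this species makes much more biofilm from a still starter, and equalizing OD does not close the gap. Whether that carries over to plastic is unsettled, so it is worth checking before I default to the shaker.

I'll split one LB culture between two matching tubes and grow them for 24 hours at 37°C, with only one shaking. After mixing both alike, I'll dilute each to OD600 0.05, using a starter volume of 0.05 times the final volume divided by the measured OD600. I'll incubate them beside sterile blanks for 24 hours, stain, and compare blank-corrected values on three different days.

If the still tube wins consistently, I'll use it. If it doesn't, I'll pick the condition that varies less between days. Should the schedule leave no room for this, I'll begin with still starters. Then I'll write that one condition into the protocol for all cleaners and their untreated controls.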